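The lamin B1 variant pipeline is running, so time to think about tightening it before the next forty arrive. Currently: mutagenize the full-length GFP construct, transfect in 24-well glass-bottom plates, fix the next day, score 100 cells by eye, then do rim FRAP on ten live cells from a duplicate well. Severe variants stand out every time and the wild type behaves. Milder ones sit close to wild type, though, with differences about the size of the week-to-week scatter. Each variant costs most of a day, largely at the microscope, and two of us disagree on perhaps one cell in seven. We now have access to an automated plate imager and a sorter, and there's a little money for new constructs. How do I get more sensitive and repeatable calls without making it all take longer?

I'd pilot a nonfarnesylated background for sensitivity. Lamin B1's farnesyl anchor may keep poorly assembling variants at the rim and immobile, fooling both your readouts. Make wild type and variants with and without the CaaX cysteine changed to serine, comparing within each background because losing the anchor itself weakens the rim.

For repeatability, move to automated imaging at matched expression, since variable transfection is probably much of your scatter.

Use 96-well glass-bottom plates, with three scattered wells per construct and wild type, a mild variant and a severe variant on every plate. Fix at a constant time, trying 48 hours once to see whether longer incorporation helps. Image several hundred transfected cells per well at 40x, segment on a DNA stain, and measure cytoplasmic fraction, rim to nucleoplasm ratio, foci and circularity. Compare within a fixed, modest GFP range, normalise to that plate's matching wild type, and treat three independent transfections as your replicates.

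Add duplicate wells extracted with 0.5% Triton in cytoskeletal buffer for two to three minutes before fixation. Retained GFP reports incorporation and may replace most FRAP, which you can reserve for borderline calls.

Spend the money on both versions of a backbone with a weaker promoter and mCherry-H2B as an expression reference, placed upstream of a 2A peptide or behind an IRES so the lamin's CaaX end stays free. If mild variants still overlap, make low-copy lentiviral pools and sort a narrow mCherry window. Avoid gating on GFP, which would hide unstable variants.

Before the forty arrive, run six known variants in both backgrounds on three separate days and set your calling threshold from the scatter between wild-type replicates. Masking is uncertain for lamin B1, so pair all forty if mild variants separate better. Otherwise, pair just those you would call normal.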